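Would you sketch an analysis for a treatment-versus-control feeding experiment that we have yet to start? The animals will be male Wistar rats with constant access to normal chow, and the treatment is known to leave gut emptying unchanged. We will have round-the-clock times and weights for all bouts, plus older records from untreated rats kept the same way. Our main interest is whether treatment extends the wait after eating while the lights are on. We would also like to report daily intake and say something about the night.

Compare the groups by their predicted waits at equal gut fullness. For male Wistar rats on free chow in the light phase, fullness is a better predictor than the usual satiety ratio, which divides the first interval by the first meal's size and gets waits wrong across widely differing meals.

1. For each rat, take fullness x as zero following a long pause.
2. At every subsequent bout, work out x_start = max(0, √x_previous_end − k × gap/2)², then x_end = x_start + grams eaten. Measure gap in seconds from when eating last stopped. Use k = 0.00055, which suits both groups because your treatment leaves emptying alone.
3. Pool daytime meals across the rats in each group and fit interval = a + b × fullness at meal end. Wide scatter is normal.
4. Report both groups' predicted intervals at the same fullness, staying inside the range observed in each.
5. Total the daily intake directly, as it needs no model.

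The night needs its own decision. Intervals then depend much less on fullness, and whether it outperforms the ratio is unsettled. Take the dark-phase records from your untreated rats, fix k in advance, and set some animals aside. In the others, calculate the ratio and fit two lines with intercepts to all meals, one on meal size and one on fullness. Then compare prediction errors in the reserved animals.

If nothing improves on guessing the mean interval, present night intervals and meal sizes separately. Otherwise, keep the ratio if it does as well as both lines. Choose the meal-size line if it beats the ratio and at least equals fullness. If fullness wins, use it and rerun the analysis at half and one and a half times k, measuring emptying first if your conclusions shift. Make that choice before you look at the treated rats' nights.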